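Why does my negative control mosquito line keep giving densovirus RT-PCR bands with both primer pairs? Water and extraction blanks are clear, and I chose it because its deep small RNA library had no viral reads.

Your control line is most likely infected. Two primer pairs and clean blanks point to real template in the cells, and a negative small RNA library doesn't rule that out. Densoviruses often persist without harming the culture, and small RNA detection depends on how much viral RNA the cells process. An infected stock can yield no densoviral small RNAs however deeply you sequence, so choose controls by testing your own stock by PCR. Reads can also be overlooked. C6/36, for example, has defective Dicer-2, so an analysis restricted to 21 nt siRNAs could miss an infection. A mismatched reference can hide reads too, or the line may have caught the virus since it was sequenced.

The other possibility is an integrated densovirus fragment, amplified from its transcript or from leftover genomic DNA. That is less likely if your primer pairs target different genes.

The quickest way to tell is to look for particles in the medium. Clarify and filter some spent medium, treat about 200 µl with DNase for 30 to 60 minutes at 37 °C, inactivate the enzyme, then extract DNA and run PCR without reverse transcription. Include unused medium as a blank and a host gene assay to confirm digestion. Protected viral DNA supports infection, whereas a signal confined to cells, at a steady level near that of a single-copy gene, suggests integration. Bands in a no-RT control won't separate the two, since this is a DNA virus.

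Sanger sequence both products as well. A match to your experimental strain suggests spread within the lab, while broken reading frames favour an old insertion. Testing your earliest frozen vial by PCR can help show when it arrived. Remapping the library at 18 to 32 nt, allowing mismatches, may recover missed reads, but finding none won't show that the line was clean then.

If the line is infected, replace it with an early stock or new culture that tests negative by DNA PCR twice, several passages apart, and handle that first with its own reagents. If it's an insertion, move your primers outside it. Meanwhile, mammalian cell RNA will serve as a negative, and any results that relied on this line being uninfected need another look.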